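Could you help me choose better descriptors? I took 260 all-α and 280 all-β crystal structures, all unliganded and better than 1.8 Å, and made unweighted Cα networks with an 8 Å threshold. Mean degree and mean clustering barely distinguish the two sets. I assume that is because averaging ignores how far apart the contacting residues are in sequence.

Keep your descriptors for now, because the threshold is the likelier culprit. These averages separate the classes near 5.5 Å, probably because helices retain triangles that sheets lose. The window is slim, and at 5.0 Å you have little more than backbone.

Rebuild from 5.0 to 8.5 Å, preserving sequence neighbours and stepping by 0.1 Å between 5 and 6 Å. Fit a two-variable logistic regression at each threshold, select using training data, then report both classes' accuracies on reserved families and the span of thresholds that works.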